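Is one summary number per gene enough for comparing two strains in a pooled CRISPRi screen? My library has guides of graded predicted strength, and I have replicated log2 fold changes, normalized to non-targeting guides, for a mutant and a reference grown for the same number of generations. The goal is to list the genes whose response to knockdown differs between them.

**Top answer:** Use two. Fit fitness f against strength s, scaled from 0 to 1, using a sigmoid whose midpoint may be negative and whose value at zero is unconstrained. Then calculate these for every gene, including those with flat, depleted curves:

- The area score is the average of f_mutant(s) − f_reference(s).
- The weak-end score is f_mutant(0) − f_reference(0).

Area is the natural single choice, and it suits genes that decline gradually. But it can overlook an already sensitive gene becoming more sensitive. Medium and strong guides flatten both strains alike, so the few informative weak guides get averaged away.

Estimate 95% intervals that include replicate variation, and **report the union** of genes for which either excludes zero. Record the score and sign, with negative meaning worse for the mutant. For false discovery control, correct over both sets of tests.

Trust a weak-end hit only when several weak guides agree and have detectable counts, and retest those that matter. Where even the weakest guides saturate in both strains, you need an earlier sample to resolve the gene.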